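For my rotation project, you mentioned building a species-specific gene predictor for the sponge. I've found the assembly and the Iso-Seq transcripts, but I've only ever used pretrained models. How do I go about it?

I'd train AUGUSTUS on gene models built from your Iso-Seq transcripts.

1. Soft-mask the assembly with RepeatModeler and RepeatMasker, and remove bacterial contigs, which are common in sponges.
2. Align the transcripts with minimap2 (-ax splice:hq -uf), collapse isoforms, and call ORFs with TransDecoder.
3. Pick about 1,000 complete, mostly multi-exon genes, one isoform each, removing any above 80% protein identity to another.
4. Convert with gff2gbSmallDNA.pl and hold out 200 for testing.
5. Run new_species.pl, etraining and optimize_augustus.pl, then etraining again.
6. Check that it beats a pretrained model on the test set, then predict genome-wide with Iso-Seq hints and check with BUSCO.

If you get only a couple of hundred good genes, use BRAKER with metazoan proteins, which trains itself.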